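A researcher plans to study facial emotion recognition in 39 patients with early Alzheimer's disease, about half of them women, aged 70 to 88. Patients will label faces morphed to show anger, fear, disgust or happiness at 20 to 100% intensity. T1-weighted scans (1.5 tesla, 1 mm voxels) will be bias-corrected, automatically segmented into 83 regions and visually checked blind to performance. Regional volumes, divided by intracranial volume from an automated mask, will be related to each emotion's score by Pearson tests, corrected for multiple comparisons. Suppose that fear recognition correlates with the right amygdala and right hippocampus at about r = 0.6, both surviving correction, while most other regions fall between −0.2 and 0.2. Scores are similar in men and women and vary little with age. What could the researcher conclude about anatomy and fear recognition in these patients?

Let's imagine the result turned out to be wrong even though every segmentation looked good, and work backwards. Visual checks of regions wouldn't expose a problem in the denominator. We divide all 83 volumes by the same intracranial volume, so if head size or mask error tracked fear scores, we could create correlations.

How large would that effect need to be? To produce 0.6, the denominator would have to track performance strongly and account for much of the variation in the ratios. We would then expect many regions to shift together, especially those less affected by atrophy. Instead, most sit around zero. Sex and age, the obvious links between head size or mask error and performance, barely relate to scores. That makes this explanation unlikely.

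Could we just be seeing disease severity? Widespread atrophy should also produce broader correlations, although medial temporal loss and early cognitive decline do go together, so some contribution is plausible.

We can conclude that, in these patients, smaller right amygdala and hippocampal volumes relative to head size are associated with poorer fear recognition. The strength is imprecise, with a 95% interval of roughly 0.35 to 0.77. This fits a medial temporal contribution, without establishing causation, independent roles for the two structures, or specificity to fear or the right side.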